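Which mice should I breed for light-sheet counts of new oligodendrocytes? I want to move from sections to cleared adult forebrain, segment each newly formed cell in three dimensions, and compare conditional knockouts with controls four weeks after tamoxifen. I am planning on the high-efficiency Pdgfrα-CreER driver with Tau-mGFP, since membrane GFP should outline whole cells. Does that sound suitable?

Changing microscopes leaves the labeling unchanged, and that pair produces GFP too widespread to identify single cells. The cause is unknown, and the evidence comes from one colony. Pilot Tau-mGFP with the separate, less efficient Pdgfrα-CreERT2 line, checking that cells resolve in your cleared tissue and vehicle controls stay nearly dark. Many progenitors will keep your gene, which can shrink a real difference. Segment cells in that cross, then verify production by giving EdU to efficient-driver mice lacking Tau-mGFP and comparing densities of cells positive for both EdU and CC1.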